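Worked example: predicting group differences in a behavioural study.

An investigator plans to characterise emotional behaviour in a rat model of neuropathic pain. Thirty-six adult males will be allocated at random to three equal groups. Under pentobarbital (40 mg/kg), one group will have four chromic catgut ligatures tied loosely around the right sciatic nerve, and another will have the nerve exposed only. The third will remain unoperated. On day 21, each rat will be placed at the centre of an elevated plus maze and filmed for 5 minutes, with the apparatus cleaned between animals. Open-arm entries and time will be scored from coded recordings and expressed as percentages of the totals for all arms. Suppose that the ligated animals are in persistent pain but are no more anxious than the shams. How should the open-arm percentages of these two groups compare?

The elevated plus maze sets a rat's urge to explore against its aversion to exposed spaces. An anxious animal directs a smaller share of its exploration to the open arms, while the total number of entries mainly reflects general activity.

Could a painful hind leg mimic anxiety? Ligated rats may guard the paw and make fewer entries, but the arms are all level and require the same walking, so this should reduce open and closed entries together. A sham making 6 open entries out of 20 and a ligated rat making 3 out of 10 both score 30%. Time is likewise scored as a share. To distort these measures seriously, the injury would have to leave rats barely moving or unable to manage an open arm, whereas loose ligation of one nerve leaves them walking adequately at three weeks. Anaesthesia and surgical exposure are common to both groups.

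The ligated and sham groups should therefore have similar percentages of open-arm entries and time, differing only by sampling variation, despite the persistent pain.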